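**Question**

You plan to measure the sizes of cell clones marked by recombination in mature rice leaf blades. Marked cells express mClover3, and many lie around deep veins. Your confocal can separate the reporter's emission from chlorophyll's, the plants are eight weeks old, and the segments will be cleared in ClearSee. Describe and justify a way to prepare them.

**Model answer**

Chlorophyll fluorescence is the obvious worry, but this microscope can separate it from the reporter.

More important is that the label must endure a treatment designed to extract material. Such treatments seldom stop at their target, and whatever is least firmly retained then appears never to have been there. When EDTA splits ribosomes, for example, it also dislodges certain proteins, so these no longer reveal where their subunit is.

Here the extraction is clearing, and the endangered label is mClover3. After brief fixation it can fade, perhaps because fixative crosses the leaf surface poorly. Clones would look too small, and faint ones might be missed altogether.

The required fixation is a fact about each protein. Although 1.5 hours is enough for mTurquoise2, mClover3 needs both scraping and longer fixation. Scrape the adaxial surface two or three times, keeping it wet and checking that the cells of interest are spared. Fix 5 mm segments for three hours under vacuum in fresh 4% formaldehyde with 0.1% Silwet L-77. Cycle the vacuum five times initially and every 15 minutes thereafter, then wash and clear.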